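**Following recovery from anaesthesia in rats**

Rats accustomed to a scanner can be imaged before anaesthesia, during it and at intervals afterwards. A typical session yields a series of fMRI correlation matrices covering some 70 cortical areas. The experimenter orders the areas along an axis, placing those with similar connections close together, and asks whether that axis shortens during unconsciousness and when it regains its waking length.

This length, the principal gradient's maximum minus its minimum, depends on how the affinity matrix is built. Convention retains 10% of each row, here seven connections, and converts cosine similarity c to normalized angle, 1 − arccos(c)/π. These settings can overlook contraction, possibly through lost contrast, and so make recovery seem complete too early.

Specify a primary analysis in advance; cosine at 10% density is reasonable. Alongside it, schedule normalized angle at 10%, 50% and 90%, plus cosine at the higher densities. Hold the diffusion parameter alpha at 0.5, because varying it seldom repays the effort.

Inspect each graph for disconnected pieces. Sparse cosine graphs may fragment, and eigenvalues approaching one exaggerate range under λ/(1−λ) scaling. The remedy is a higher density throughout the dataset.

Compare each time point with baseline only under matching settings, and tabulate all standardized effects with confidence intervals. The second gradient's range may reveal additional changes. These recommendations have a narrow basis in primate imaging, so verify in rats that the variants agree in direction and that contraction reverses on waking.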